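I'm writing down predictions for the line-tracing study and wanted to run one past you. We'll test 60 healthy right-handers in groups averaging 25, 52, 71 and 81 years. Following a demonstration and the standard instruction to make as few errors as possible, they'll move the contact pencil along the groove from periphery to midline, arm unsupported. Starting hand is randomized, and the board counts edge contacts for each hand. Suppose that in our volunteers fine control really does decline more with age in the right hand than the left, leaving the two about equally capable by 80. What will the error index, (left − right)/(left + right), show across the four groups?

I'll start with some rough, illustrative counts. If young adults make 18 contacts with the left hand and 12 with the right, their index is 6/30, or 0.20. If the oldest make about 40 with each, it is zero. A general rise in errors would leave the index unchanged if both hands worsened by the same factor, so the ratio is well suited to detecting a proportionally greater decline on the right.

I wonder about speed, since the pace is free. Could older people slow down with the left hand and hide a remaining disadvantage? To erase a gap like 18 versus 12, they would need to cut left-hand errors by a third through extra slowing of that hand alone. Both hands get the same accuracy instruction, so most slowing should be shared. Slowing also has diminishing returns with an unsupported arm, because a longer traverse gives tremor and drift more time to cause contacts. I'd expect a modest effect, and the supposition here is that the hands really do converge.

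I also wonder whether the counter could run out of range. Near-zero counts would make the ratio erratic, but unsupported tracing in a narrow groove usually produces plenty of contacts. At the other extreme, riding along the edge could merge several errors into one. Yet 40 contacts of roughly 0.1 to 0.2 seconds occupy only 4 to 8 seconds of a traverse lasting perhaps 30 to 40. That allows some compression but is well short of saturation.

I'd predict a positive index at 25 that declines with age to about zero at 81, with the middle groups in between. As a rough sketch, I'd write 0.20, 0.15, 0.07 and 0, although the exact shape isn't fixed by your assumption. Errors should rise in both hands, proportionally more in the right, and neighbouring groups may overlap.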